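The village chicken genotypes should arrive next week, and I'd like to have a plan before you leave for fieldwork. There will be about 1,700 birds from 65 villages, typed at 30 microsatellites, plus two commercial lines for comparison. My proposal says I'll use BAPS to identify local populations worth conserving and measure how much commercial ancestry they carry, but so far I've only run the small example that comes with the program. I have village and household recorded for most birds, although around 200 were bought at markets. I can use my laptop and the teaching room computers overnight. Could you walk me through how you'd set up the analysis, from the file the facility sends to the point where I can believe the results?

1. Archive the raw file, check allele binning and duplicates, and drop birds missing over 20% of loci.
2. Screen for null alleles and thin close relatives within households. Set market birds aside for later assignment.
3. Convert to Genepop format and time a pilot run.
4. Cluster with villages and both commercial lines as groups, ten times at an upper bound of 30. The best log marginal likelihood is your benchmark.
5. Cluster the same birds individually overnight across the computers, trying bounds of 40, 100, 300, 500 and 800, ten times each, until the score reaches the benchmark and stops improving. Low bounds start coarsely and can consistently miss small populations. Keep the highest marginal likelihood.
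6. Run admixture with 100 iterations, 200 reference individuals and 20 reference iterations. Check commercial ancestry in STRUCTURE, since BAPS can give crossbreds their own cluster.
7. Believe groups that survive reruns and subsampling, and ancestry estimates once simulated crosses are recovered correctly.

Village chickens often show little structure, so also rank conservation candidates by allelic richness and low commercial ancestry.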